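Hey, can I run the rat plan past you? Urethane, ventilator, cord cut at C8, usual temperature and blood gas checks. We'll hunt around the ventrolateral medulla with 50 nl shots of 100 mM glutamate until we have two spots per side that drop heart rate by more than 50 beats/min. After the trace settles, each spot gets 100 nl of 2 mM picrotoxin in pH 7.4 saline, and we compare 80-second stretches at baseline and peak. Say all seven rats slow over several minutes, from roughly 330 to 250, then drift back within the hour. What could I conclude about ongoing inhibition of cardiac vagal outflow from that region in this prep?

Transection at C8 disconnects the medulla from cardiac sympathetic outflow while sparing the vagi, so centrally evoked slowing should be vagal. The fall here is about 80 beats/min, or 24%.

The injection itself could disturb neurons, since 100 nl equals a sphere roughly 0.3 mm in radius. However, pressure effects and residual glutamate act over seconds to a few minutes, and the trace has already settled after mapping. Neutral saline is unlikely to produce a large fall that builds over minutes and fades over an hour in all seven rats. That course fits drug diffusion and clearance. Vehicle injections would document the difference.

Spread matters more for localisation. Each site receives 0.2 nmol of picrotoxin, and even a hundredfold dilution leaves 20 µM, enough for substantial GABA-A blockade. Neurons roughly half a millimetre or more away could therefore contribute.

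The result would support ongoing, picrotoxin-sensitive inhibition, most likely through GABA-A receptors, that restrains cardiac vagal outflow from this region in urethane-anaesthetised, spinal rats. Enough excitatory drive remains to slow the heart once that restraint is lifted. The experiment would not establish whether the receptors sit on the preganglionic neurons themselves or on nearby neurons that drive them.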